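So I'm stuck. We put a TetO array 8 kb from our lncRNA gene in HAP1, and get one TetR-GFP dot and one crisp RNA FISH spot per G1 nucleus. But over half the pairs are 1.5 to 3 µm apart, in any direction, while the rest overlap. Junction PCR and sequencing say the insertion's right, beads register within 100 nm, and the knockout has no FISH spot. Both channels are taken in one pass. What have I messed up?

Probably nothing in the imaging. My best bet is that the distant spots are released RNA. Some transcripts collect in one crisp focus away from their gene, and the knockout proves the spot's identity but not that it's at the locus. To check yours, add intron probes in another colour. If those sit on the GFP dot while your usual spot lies elsewhere, the separation is real, and you should use introns to mark transcription and GFP for gene position.

A close rival is a second, untagged copy of the gene. HAP1 cells readily become diploid, and junction PCR only shows that one copy carries the array. If usually only one allele fires at a time, you get overlap when it's the tagged one and a distant spot when it isn't, though I'd expect some two-spot nuclei and a wider spread of distances. Part of chromosome 15 is duplicated even in haploid HAP1, so check your gene's location.

The quickest test for that, worth doing while you wait for probes, is PCR across the insertion site, looking for the short wild-type product, alongside DNA content by flow against known haploid cells. DNA FISH after RNA FISH will settle the copy number and show whether distant spots have a locus beside them. If there are two copies, retarget freshly sorted haploids and recheck ploidy regularly, or tag both alleles.

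Less likely, the dot is a TetR-GFP aggregate or an extra array integration. DNA FISH for TetO and the locus will show that, and the fixes are lower TetR-GFP expression or another clone, respectively.

Meanwhile, keep the distant pairs in your data, because their frequency is informative.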